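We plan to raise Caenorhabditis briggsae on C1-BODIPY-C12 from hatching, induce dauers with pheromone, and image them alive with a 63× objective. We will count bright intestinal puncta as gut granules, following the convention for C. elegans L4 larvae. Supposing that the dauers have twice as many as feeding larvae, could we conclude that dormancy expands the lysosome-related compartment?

Not from that alone. Your identifier would be crossing both a species and a stage boundary, and things that nobody examined originally can meet the same criterion. Arctic ecologists face this when primers for one diatom genus also amplify a cold-water diatom from another, creating a false gain in species richness.

Your false gain could come from lipid droplets turning bright, so that fat storage looks like granule production. In C. elegans, granules are brightest in late non-dauer larvae, whereas the bright structures of newly formed daf-2 dauers are mostly droplets. For your species and induction method, that is only a suspicion.

Test it in the dauers themselves. If you can obtain a mutant lacking gut granules, equivalent to C. elegans glo-4, image it with matched age, dye and settings. Persisting puncta would argue against your conclusion, while their loss would suggest that they are granules. Also compare fixed Oil Red O staining, which should reproduce the live pattern if they are droplets.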